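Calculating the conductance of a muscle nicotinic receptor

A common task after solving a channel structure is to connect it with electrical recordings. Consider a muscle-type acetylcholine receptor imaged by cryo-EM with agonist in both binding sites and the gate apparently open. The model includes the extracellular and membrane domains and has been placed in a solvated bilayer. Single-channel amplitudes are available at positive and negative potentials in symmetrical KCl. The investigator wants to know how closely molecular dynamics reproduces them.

Current depends on the whole route an ion travels. In pentameric receptors, much of the supply can pass through gaps between neighbouring extracellular domains, and these may be too narrow in a cryo-EM model. Restraining the deposited backbone protects the pore from collapse but also preserves such bottlenecks. The channel then appears to rectify, with inward current several times too small. The protein should therefore be relaxed first and restrained afterwards.

Begin with 5 ns of backbone restraint at 5 kcal/mol/Å², a gradual release over 20 ns, and 25 ns of free equilibration. Next comes the essential stage, which consists of roughly four 1 µs replicates with neither voltage nor backbone restraints. Their length matters because the rearrangement can take many hundreds of nanoseconds. Distance restraints of about 0.25 kcal/mol/Å² retain the agonist.

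Monitor RMSD by domain, water in the pore, and the radii of the pore, apical mouth and lateral gaps. From the period after these stabilize, take two or more snapshots with hydrated pores and typical gaps. Conductance varies between frames, so choose before calculating currents. Never use a collapsed pore. Holding only the pore during relaxation is a plausible, unproven alternative.

Restrain each backbone to its snapshot at 5 kcal/mol/Å², and treat the deposited model likewise as a control. Apply 0, ±100 and ±250 mV as E = V/Lz, with Lz the box height. Collect at least three 150 ns replicates per voltage, longer if crossings are rare. Obtain current as net charge per unit time, then compare the inward slope, outward slope and their ratio with experiment.

To investigate unexpected asymmetry, sort ions by lateral or apical passage and look for those that turn back from the vestibule through the pore. If a membrane-domain-only model loses the asymmetry, the omitted domains are implicated, although its conductance will be too high. Charge mutations can test the route experimentally.

The evidence for this procedure is limited, and outward conductance can overshoot, so judge its benefit against the control.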